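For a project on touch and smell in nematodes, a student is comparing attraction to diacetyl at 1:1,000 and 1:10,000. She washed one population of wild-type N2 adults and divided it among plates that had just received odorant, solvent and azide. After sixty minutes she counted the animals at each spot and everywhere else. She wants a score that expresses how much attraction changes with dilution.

Begin with the possible fates of one worm. By the end of the hour, it is at the odor with probability p, at the solvent with probability q, or somewhere else. Azide holds arrivals in place. Without attraction, symmetry makes p and q equal, so p − q measures net attraction.

Among N worms, the expected counts at the two spots are Np and Nq. Substituting the observed counts A and B gives the familiar index, (A − B) / N.

Both probabilities also depend on when the animals begin moving. If one group were mec-4, washing would leave it clumped for around a quarter of an hour while the gradient aged. A difference in scores would then mix smell with starting time, and odorant would have to be withheld until all groups had spread out. Here every plate received N2 from the same wash, so neither dilution has a built-in delay.

The student should therefore use her sixty-minute counts, compute the ordinary index for each plate, and compare the two means, estimating uncertainty from variation among plates.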